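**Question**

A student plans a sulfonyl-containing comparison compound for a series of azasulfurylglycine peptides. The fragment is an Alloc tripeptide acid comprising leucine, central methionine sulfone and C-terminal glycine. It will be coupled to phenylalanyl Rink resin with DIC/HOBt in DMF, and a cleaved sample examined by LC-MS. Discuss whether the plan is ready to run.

**Model answer**

Fragment couplings raise concern about epimerisation, but the activated glycine has no stereocentre. The other issue is whether a nonstandard residue offers a competing reaction, since activation can then produce unintended species. Azasulfurylglycine tripeptides can attach predominantly their first residue alone, probably following deprotonation of the sulfonyl-bound hydrazide nitrogen, unless that position is blocked, for example with Fmoc.

That route requires a sulfonyl hydrazide in the backbone. Methionine sulfone has its sulfonyl between two side-chain carbons, and its backbone consists of ordinary amides. There is no hydrazide nitrogen to protect, so the plan is ready. The student should couple with 1.25 equivalents each of acid, DIC and HOBt overnight, wash, and take the planned sample.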